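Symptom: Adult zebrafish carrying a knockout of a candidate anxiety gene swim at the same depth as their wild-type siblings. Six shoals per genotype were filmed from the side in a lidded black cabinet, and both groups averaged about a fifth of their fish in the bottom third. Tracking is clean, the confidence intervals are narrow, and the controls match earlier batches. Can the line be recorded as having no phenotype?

Possible cause: The cabinet may shelter fish from the exposure to which they overreact. Even severe bottom-dwelling can vanish in an enclosure, while other mutants gather at the surface only when enclosed. Wild types may behave alike either way, so good controls cannot clear the cabinet.

Remedy:

1. Stand the same transparent tank, filled to the same depth, uncovered on a table in the middle of the room. Run cabinet sessions too, matching brightness where possible.
2. Use fresh shoals of ten, or counterbalance the order. Allow five minutes to acclimatise, then film for ten.
3. Average each shoal's proportions in the top, middle and bottom thirds.
4. With shoals as replicates, calculate D = mutant mean − wild-type mean in each setting, and test D(exposed) − D(enclosed).

Record a negative only if the intervals exclude a meaningful effect in both settings, and name those settings.

Limits: Evidence for masking comes from one gene family, and lighting or background may contribute. Check your line by watching its depth in exposed and covered home tanks.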